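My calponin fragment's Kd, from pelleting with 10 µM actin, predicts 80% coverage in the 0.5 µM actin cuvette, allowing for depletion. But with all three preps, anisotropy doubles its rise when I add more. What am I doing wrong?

Probably nothing in the cuvette. My best bet is that the pelleting fit overpredicts coverage there. Kd and stoichiometry from pelleting are apparent constants and may not hold at twentyfold lower actin, even with depletion correctly allowed for. If anisotropy tracks binding, going from 80% to saturation adds only a quarter, so doubling implies you started at 50% or less. Agreement across three preps makes a bad batch unlikely, but they all share the same extrapolation.

With 10 µM actin, a Kd around 1 µM or below is also poorly determined and trades off against stoichiometry, while trapped or self-pelleting fragment makes binding look tighter. Calponin binding is salt sensitive too, so any buffer difference matters. Refit with stoichiometry free and no-actin blanks subtracted, and look at the confidence interval, though even a good fit needs checking at 0.5 µM.

The quickest decisive test is to pellet the cuvette mixtures themselves. Use 0.5 µM of the same labelled actin with zero, one, two, four and eight times your usual fragment concentration, at the same temperature. Read anisotropy, spin at 10,000 g for 15 minutes to collect bundles, then spin the supernatant at 100,000 g or more for 30 minutes. A 500 µL sample contains about 10 µg of actin, enough for Coomassie with standards of both proteins. Include fragment-only tubes.

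If bound fragment per actin doubles along with the signal, coverage was simply low. Use the new binding curve, and switch to low-binding tubes if fragment is going missing. Measure any other construct separately, since the error can differ between related fragments.

If actin appears in the low-speed pellet, the extra rise is probably bundling, my second suspect with calponin. Light scattering should rise too. Stay below that concentration, or raise the salt and remeasure binding.

If total pelleted actin increases, the fragment is polymerizing monomer, which can be a sizeable share at 0.5 µM. Equimolar phalloidin fixes that, but needs its own anisotropy baseline.

If coverage really was 80% and neither change occurs, the response is nonlinear, or a weaker second binding mode contributes, which would show as binding beyond the expected plateau. Either way, plot anisotropy against measured bound fragment per actin, which lets you interpret the titration without the old Kd.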